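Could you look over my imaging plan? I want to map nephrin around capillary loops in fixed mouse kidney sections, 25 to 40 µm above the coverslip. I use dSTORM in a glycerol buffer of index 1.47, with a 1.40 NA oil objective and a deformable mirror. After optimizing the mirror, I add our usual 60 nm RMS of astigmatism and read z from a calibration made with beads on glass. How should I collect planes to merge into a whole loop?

Change the fixed 60 nm first, because you will need more astigmatism as you go deeper. Even in glycerol, higher-order spherical aberration survives correction and makes spots rounder. Your bead curve would then flatten each plane, and recalibrating would not restore the lost sensitivity.

Keep the bead curve of width difference, wx − wy, against z as your target. Simulate spots at depths d from 25 to 40 µm using the path error W = d[√(ns² − NA²ρ²) − √(ni² − NA²ρ²)]. Here ns is 1.47, ni is your oil's index and ρ is normalized pupil radius. Refocus and remove only the modes your mirror corrects. Add trial astigmatism amplitudes, fit the spots with your usual software, and tabulate the amplitude that best reproduces the target at each depth.

At each loop, measure depth, optimize the mirror and apply the tabulated amplitude. Check that stage steps, scaled for focal shift, give matching z shifts. Then record overlapping planes, correct drift and focal shift, and merge. Shared stretches of capillary wall should coincide.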